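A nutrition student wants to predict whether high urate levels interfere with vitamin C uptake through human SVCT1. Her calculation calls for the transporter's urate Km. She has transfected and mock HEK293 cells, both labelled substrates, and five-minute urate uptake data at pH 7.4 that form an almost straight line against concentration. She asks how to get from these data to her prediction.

1. How do such nearly straight plots arise?

Neutral buffer runs out of dissolving capacity before this low-affinity transporter saturates. The slope gives Vmax/Km without separating the two. At pH 10, she could reach 1.5 mM urate.

2. How much uptake should she expect at pH 10?

She should expect about 100% of the neutral value over five minutes. Halving it for dianion formation and subtracting more for stress relies on assumptions that fail for SVCT1. Small differences remain possible on present evidence, so she should compare mock-subtracted uptake of 10 µM urate at both pH values, matching sodium and confirming linear uptake and intact cells.

3. If uptake matches, how does she reach her prediction?

She runs the series at pH 10 with 20 mM CAPS and fits v = Vmax × S/(Km + S). For trace ascorbate, simple competition predicts a remaining fraction of 1/(1 + [urate]/Km). This is provisional, because equal tracer uptake does not guarantee an unchanged Km. She must measure ascorbate inhibition directly at pH 7.4, where it can be stronger than the alkaline constant implies.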